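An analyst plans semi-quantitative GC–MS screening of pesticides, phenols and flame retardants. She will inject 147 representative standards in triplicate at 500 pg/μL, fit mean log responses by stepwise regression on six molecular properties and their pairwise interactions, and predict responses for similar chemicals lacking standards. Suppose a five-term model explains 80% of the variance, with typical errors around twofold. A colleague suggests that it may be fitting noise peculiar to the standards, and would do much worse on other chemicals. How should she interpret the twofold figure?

Stepwise selection can capture chance patterns, so the question is how much freedom it has here. Six properties and their 15 pairwise interactions give 21 candidate terms for 147 compounds. Even fitting all 21 to pure noise would explain only about 14% of the variance on average, far short of 80%.

The optimism in the error can also be estimated roughly. For five prespecified terms and an intercept, prediction error on the log scale should exceed fitted error by about 4%. Charging the model for all 21 candidates raises that to about 16%, turning twofold into roughly 2.2-fold. Reaching fourfold would require the log error to double.

Chemicals outside the calibrated range, such as unusually involatile or thermally fragile ones, could fare worse. However, the standards are representative and the intended targets are similar, so this limits the scope without undermining the plan.

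She should treat twofold as a realistic, slightly optimistic typical error, expecting roughly 2.1- to 2.3-fold for similar chemicals under the same instrument conditions. It is not an upper bound, and some compounds will miss by fourfold or more. Cross-validation by compound, repeating the selection within each fold, would refine the figure, but the large deterioration her colleague suggests is unlikely.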